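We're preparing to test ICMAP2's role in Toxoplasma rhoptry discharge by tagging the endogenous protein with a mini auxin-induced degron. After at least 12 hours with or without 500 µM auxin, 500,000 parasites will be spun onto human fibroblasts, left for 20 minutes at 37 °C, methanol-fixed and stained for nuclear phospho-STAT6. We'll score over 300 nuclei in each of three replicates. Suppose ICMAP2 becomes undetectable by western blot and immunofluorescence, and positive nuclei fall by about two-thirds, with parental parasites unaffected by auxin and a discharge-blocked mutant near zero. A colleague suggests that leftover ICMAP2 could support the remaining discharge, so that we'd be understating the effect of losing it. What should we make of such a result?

Let's put three levels on the board: untreated at 100, depleted at about 33, and the blocked mutant near zero. The parental control addresses auxin's own effects, and the blocked mutant shows that the remaining signal is real discharge.

Could leftover ICMAP2 supply that third? Undetectable does not mean absent, but we would need a trace of protein to sustain considerable function. Twelve hours spans roughly one to two divisions, so most parasites have built their apical structures during depletion. A protected apical pool should be concentrated enough to favour detection by immunofluorescence, and the denaturing blot does not depend on access within the conoid. A third of parasites escaping degradation would be obvious. Leftover protein is thus possible, but an unlikely main explanation.

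We should also ask whether the scoring treats both groups equally. A nucleus turns positive after one injection or several, so controls can saturate sooner. With random hits, a fall from 30% to 10% positive corresponds to about 70% fewer events, while 60% to 20% corresponds to about 76%. Unless controls approach saturation, our interpretation barely moves.

We should read this as a substantial but partial defect: ICMAP2 is needed for efficient rhoptry discharge, and some discharge most likely proceeds without it. We can report a two-thirds reduction in injected cells after depletion to undetectable levels. A knockout would test strict dispensability, but nothing here suggests that we are materially understating the effect.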